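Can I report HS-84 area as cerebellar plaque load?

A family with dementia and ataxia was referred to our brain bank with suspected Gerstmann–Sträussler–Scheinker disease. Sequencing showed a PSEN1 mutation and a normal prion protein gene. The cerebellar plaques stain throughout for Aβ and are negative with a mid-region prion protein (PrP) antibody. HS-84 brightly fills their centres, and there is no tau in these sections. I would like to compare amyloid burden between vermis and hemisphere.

Yes, ordinary thresholding is appropriate. HS-84 can mislead when a PrP core stays unstained inside a fluorescent shell of probable Aβ, as in F198S cerebellum. Your plaques consist of Aβ, have no PrP core to overlook, and take up the dye centrally.

Image both regions at the same exposure, set one background-based threshold, and remove vessels and autofluorescent artefacts. Calculate 100 × positive plaque area / analysed tissue area, report it as HS-84-positive Aβ plaque load, and compare the regions within each donor.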